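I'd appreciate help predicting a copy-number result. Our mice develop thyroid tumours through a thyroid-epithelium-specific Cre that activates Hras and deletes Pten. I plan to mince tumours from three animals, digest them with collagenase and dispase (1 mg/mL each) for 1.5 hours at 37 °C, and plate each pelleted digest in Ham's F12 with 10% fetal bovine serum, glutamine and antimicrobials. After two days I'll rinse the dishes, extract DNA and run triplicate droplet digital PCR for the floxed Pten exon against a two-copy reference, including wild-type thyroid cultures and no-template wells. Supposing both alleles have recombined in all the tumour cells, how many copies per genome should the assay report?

I'll start with what each cell contributes. A tumour cell with both alleles recombined has no copies of the floxed exon, but it still supplies the reference. Any cell that never expressed the thyroid-specific Cre supplies two copies of each. Assuming roughly diploid genomes, the assay will therefore report twice the fraction of non-recombined cells in the dish.

So I need to know what is in the dish after two days. These tumours will contain fibroblasts, macrophages, endothelium and other host cells, and plating the whole pelleted digest carries them all over. Rinsing removes debris and most lymphocytes, but fibroblasts and macrophages attach well, and F12 with 10% serum does nothing to select against them. Two days is probably too short for fibroblasts to take over completely, but they only need to persist. Just 10% stromal cells would give 0.2 copies, which droplet digital PCR readily distinguishes from zero, while 25% would give 0.5 and 50% would give 1.0. A stromal share of tens of percent seems likely to me in an unsorted digest. The wild-type and no-template controls would look perfect either way.

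I also wonder whether excised Pten circles could linger and amplify. They don't replicate, though, so the divisions needed to form a tumour should have diluted them to a negligible level.

I would expect a value clearly above zero and below two, with roughly 0.4–1.2 copies per genome as a loose estimate, varying between animals. The exact number depends on stromal content and can't be predicted from the protocol. A result near one would not, by itself, mean heterozygous or incomplete deletion. To get a value near zero, I would sort EpCAM-positive, CD45-negative cells before extracting DNA, check their purity with keratin or PAX8 staining, and add an assay for the recombined allele.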